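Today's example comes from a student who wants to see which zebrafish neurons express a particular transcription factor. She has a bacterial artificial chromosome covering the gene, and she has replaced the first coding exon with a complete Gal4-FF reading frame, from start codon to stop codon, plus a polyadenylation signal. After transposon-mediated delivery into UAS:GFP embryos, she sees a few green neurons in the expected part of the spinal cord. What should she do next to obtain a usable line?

She should grow those embryos up and screen them in the ordinary way. You may remember that an attenuated activator can sink a gene trap screen. That happens when Gal4 cannot initiate translation and appears only joined to whichever protein it has trapped. For that design, we begin with Gal4-VP16 and make any weaker activator prove itself in injected embryos.

Now look at what she inserted. It is a complete reading frame. Ribosomes start at Gal4-FF's own first codon, and the product carries no fusion partner. Gal4-FF performs well in this form, so she can keep it. Seeing only a few neurons is unsurprising, because large constructs are distributed mosaically after injection.

She therefore rears the healthy, correctly labeled larvae, mates the adults to reporter fish, and looks for offspring with the full pattern. She keeps more than one independent line if she can. Finally, she compares GFP with an in situ hybridization for the native transcript, which tells her whether the driver marks the cells she set out to study.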